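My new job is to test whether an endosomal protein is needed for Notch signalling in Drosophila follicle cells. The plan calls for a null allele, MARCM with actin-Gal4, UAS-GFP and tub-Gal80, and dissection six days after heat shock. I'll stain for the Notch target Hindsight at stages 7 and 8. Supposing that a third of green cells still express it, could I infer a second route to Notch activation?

My only evidence that those cells were mutant would be their colour. A marker that is faithful in one state can include other populations in another, and their behaviour then gets attributed to the wrong owner. Chromatin people meet this with MPP8, used to map the HUSH complex: it also binds without HUSH, so it can suggest that the complex remains where it has gone.

For me, green cells with an intact gene would switch on Hindsight normally, and I'd invent a bypass to explain them.

And with this driver, GFP can leak in Gal80-bearing cells from stage 6, probably because Gal4 outgrows the repression. Nobody has given me a rate, so I need matched flies without FLP. If their green fraction is L and mine is G at the same stage, the true mutant fraction is roughly (G − L)/(1 − L).

Before claiming a bypass, I'll repeat the scoring with clones marked by loss of ubiquitin-driven RFP. Missing fluorescence or staining could itself be dissection damage, so I'll use needles, fix before pipetting, look for twin spots, and process clone-free ovaries alongside.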